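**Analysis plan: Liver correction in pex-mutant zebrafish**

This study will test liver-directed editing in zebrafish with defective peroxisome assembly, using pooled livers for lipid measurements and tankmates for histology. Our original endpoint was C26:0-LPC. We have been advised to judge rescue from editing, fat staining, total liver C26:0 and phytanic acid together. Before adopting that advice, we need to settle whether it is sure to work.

**Rationale.** Used alone, C26:0-LPC makes recovering livers look untreated in Pex1-G844D mice given an AAV9 base editor neonatally. It remains elevated in liver and plasma through roughly four months.

**Will the advice work?** For detecting liver recovery in those mice, yes. The recommended readouts show the improvement that C26:0-LPC misses. That does not guarantee their behavior in fish or their value for predicting long-term health, so we will check the markers side by side.

**Procedure.** We will raise edited mutants, vehicle-treated mutants and wild types to the same age on identical feed. Each liver pool will supply the corrected allele fraction, total C26:0, phytanic acid and C26:0-LPC. We will also section a piece of each contributing liver, so that histology comes from the same fish. Only markers that separate the control groups will be interpreted.

**Decision.** If nothing recovers, we will treat the comparison as inconclusive and review delivery, editing and timing. If C26:0-LPC declines with the others, we will retain it. If it alone persists, we will report it and score rescue from the remaining endpoints.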